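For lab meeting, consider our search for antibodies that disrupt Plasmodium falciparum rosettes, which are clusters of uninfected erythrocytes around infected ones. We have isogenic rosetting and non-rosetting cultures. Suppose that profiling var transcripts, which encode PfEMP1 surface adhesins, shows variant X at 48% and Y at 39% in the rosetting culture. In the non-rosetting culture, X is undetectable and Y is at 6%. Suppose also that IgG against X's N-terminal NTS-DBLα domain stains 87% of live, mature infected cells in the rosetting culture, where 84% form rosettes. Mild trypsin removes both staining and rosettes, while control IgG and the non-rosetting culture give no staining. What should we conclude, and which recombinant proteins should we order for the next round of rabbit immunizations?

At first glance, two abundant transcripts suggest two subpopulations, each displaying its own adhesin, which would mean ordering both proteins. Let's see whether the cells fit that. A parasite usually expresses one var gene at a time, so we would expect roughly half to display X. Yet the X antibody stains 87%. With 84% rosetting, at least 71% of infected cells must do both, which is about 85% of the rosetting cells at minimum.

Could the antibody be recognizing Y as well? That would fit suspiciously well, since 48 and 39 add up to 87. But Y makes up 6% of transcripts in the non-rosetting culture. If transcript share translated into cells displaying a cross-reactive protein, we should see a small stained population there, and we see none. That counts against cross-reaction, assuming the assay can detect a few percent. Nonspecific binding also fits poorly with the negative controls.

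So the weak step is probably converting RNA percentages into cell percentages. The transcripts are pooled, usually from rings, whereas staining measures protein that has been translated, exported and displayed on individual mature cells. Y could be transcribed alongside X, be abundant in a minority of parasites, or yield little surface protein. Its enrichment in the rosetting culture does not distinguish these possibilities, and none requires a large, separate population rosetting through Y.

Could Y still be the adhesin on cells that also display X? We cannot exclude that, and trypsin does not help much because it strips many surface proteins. So would any of our observations change if Y did the binding and X merely came along? Selecting rosettes would enrich both transcripts, as we see. The X antibody would stain about as many cells as rosette, and the non-rosetting culture could still lack X entirely. Y's 6% there is a weak objection, since we have just seen that RNA share need not translate into surface protein. Displaying two variants is uncommon, but Y is enriched more than sixfold and nearly as abundant as X, and we have never looked for its protein.

My reading is that X marks most rosetting cells, while either variant could be the adhesin. Nothing we have measured tests function, and backing the wrong one would cost a whole immunization round.

Let's order the NTS-DBLα domains of both X and Y, since that region usually carries erythrocyte binding, and put them into separate rabbits together. We can test each protein on uninfected erythrocytes by flow cytometry as soon as it arrives, then compare the two IgGs for rosette disruption alongside control IgG. A variant whose domain binds and whose antibody both stains cells and breaks rosettes is our target. One that stains but fails both functional tests is probably a passenger.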